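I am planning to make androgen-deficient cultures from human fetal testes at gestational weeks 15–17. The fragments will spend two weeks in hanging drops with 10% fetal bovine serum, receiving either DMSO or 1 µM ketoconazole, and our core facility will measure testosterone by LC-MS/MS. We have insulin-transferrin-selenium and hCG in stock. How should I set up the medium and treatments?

Most people would put hCG in every drop to mimic pregnancy, but thin evidence suggests that this can leave no clear suppression. Ketoconazole lowers testosterone without added hCG, even at your ages. Because results differ between labs, first divide tissue from at least three fetuses between DMSO and ketoconazole, each with and without 1 IU/mL hCG, using replicate fragments. Assay early and late medium separately, and compare percentage suppression against matched controls. Keep hCG if suppression is similar or clearer with it. Omit it if it weakens suppression and controls keep secreting without it.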